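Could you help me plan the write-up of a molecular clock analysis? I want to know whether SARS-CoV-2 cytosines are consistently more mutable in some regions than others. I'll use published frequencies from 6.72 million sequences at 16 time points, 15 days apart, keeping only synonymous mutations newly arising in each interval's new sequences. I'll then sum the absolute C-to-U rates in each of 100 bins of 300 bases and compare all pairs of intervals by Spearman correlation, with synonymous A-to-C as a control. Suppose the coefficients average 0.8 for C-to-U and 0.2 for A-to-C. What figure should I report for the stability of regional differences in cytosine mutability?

I'll start with what goes into a bin's sum: the number of cytosines that can change synonymously, multiplied by their average rate. Only the second factor is mutability, but the first is essentially identical at all 16 time points, so it could produce correlation by itself.

Is it large enough to matter? A bin holds about 100 codons, and in this C-poor genome roughly 15 to 20 offer a synonymous C-to-U change. Chance alone varies that by about four sites, and regional composition adds more, so I'd expect a spread of roughly 25 to 30% between bins. Against that, even 100 events per bin per interval would give only about 10% counting noise. With every cytosine equally mutable, the correlation would be roughly 25²/(25² + 10²), or 0.86. Site counts alone could therefore explain the whole 0.8.

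Does A-to-C protect against this? It has fixed site counts too, but its rate is roughly tens of times lower. At three or four events per bin, noise is around 50%, and the same calculation gives about 0.2. These counts are illustrative, but they reproduce both coefficients without any regional difference in mutability.

I'd also check what "newly arising" means. With millions of genomes, nearly every synonymous C-to-U change will have appeared repeatedly, so counting only first appearances would exhaust the sites, while counting carriers would mix mutation with lineage growth. Independent events on a tree avoid both problems.

So I wouldn't report any figure for stable mutability yet, neither 0.8 nor the 0.6 difference. The 0.8 describes the repeatability of regional C-to-U totals. Divide each bin's sum by its eligible cytosines, recompute the correlations, and compare them with simulations spreading each interval's events uniformly over those sites. Report that adjusted coefficient with its null range. Real regional differences may remain, but their size requires this reanalysis.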